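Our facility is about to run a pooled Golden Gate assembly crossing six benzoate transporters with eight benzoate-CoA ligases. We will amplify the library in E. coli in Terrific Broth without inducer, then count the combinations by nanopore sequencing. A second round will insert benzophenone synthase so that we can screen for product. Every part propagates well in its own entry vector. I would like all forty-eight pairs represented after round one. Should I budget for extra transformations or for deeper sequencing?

Spend the effort on moving benzophenone synthase into the destination vector first, so that every pair arrives beside an enzyme that releases CoA.

Your uninduced library will still express at a low level, and the broth's yeast extract can provide benzoate-like acids. A working pair may therefore tie up the host's limited CoA as benzoyl-CoA, which E. coli cannot use. Healthy entry clones do not rule this out, because each holds only half of the combination. In a pool, defective pairs could take over, and more transformations or reads would mostly give you more of those.

The synthase uses host malonyl-CoA, and even sluggish turnover may keep up with trace substrate. That benefit can outweigh the longer plasmid. Check that no other intermediate joins a pair without it.

Afterward, test chosen clones for thioester formation, and compare their growth with transporter-free controls across benzoate doses, induced and uninduced. Read counts alone do not establish function.

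The CoA explanation has not been measured directly. To probe it, grow a small synthase-free pool in defined and rich media and compare the recovery of intact pairs.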